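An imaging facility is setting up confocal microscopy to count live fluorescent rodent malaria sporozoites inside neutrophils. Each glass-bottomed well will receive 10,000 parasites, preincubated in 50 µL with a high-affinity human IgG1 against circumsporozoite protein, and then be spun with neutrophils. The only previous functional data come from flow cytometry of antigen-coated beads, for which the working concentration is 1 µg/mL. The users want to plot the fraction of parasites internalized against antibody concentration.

Each internalization counted under the microscope begins with antibody collecting on a parasite, so first work out the supply. IgG weighs about 150 kDa, making one nanogram roughly 4 × 10⁹ molecules. It follows that:

IgG available per parasite ≈ 4 × 10⁶ × concentration (ng/mL) × volume (µL) ÷ parasite count.

Here, just 5 ng/mL supplies about 100,000 molecules per sporozoite. Only some will bind, but the closely packed native antigen may present them to Fc receptors better than chemically coupled protein does. Whatever the mechanism, doses of this order can produce strong uptake while leaving beads at background. Changing the instrument does not remove that difference between targets. The bead working dose supplies about 20 million molecules per parasite, which probably overshoots and may cause direct injury.

At 0.04 ng/mL, supply falls to about 800 molecules, so antibody is much more likely to be limiting. Image a fivefold series from 125 down to 0.04 ng/mL, with an untreated well, keeping volume and parasite count fixed. Neither this arithmetic nor the scant evidence fixes the midpoint, so locate it in the first session and refine around it.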